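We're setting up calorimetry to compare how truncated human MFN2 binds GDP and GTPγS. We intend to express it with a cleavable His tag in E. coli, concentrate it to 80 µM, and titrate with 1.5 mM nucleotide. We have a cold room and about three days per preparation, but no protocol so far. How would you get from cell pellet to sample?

Start from the fact that you'll be measuring a response to something your source organism makes in quantity. When that supply reaches the assay, the starting sample is already partly treated, and your addition looks less effective than it is. Microbiologists run into this with casamino acids, a medium supplement that can itself deliver iron and so hide the benefit of an added iron carrier.

For you, the unwanted supply is bacterial nucleotide sitting in the sites you hope to titrate. You would get too little heat and too low a stoichiometry, and might think the protein binds poorly.

With MFN2 this really happens: typical GTPase buffers containing 400 mM salt and 5 mM MgCl₂ yield mostly dimers, with host nucleotide still aboard. Instead, work at 4 °C in HEPES, pH 7.5, with 2.5 mM β-mercaptoethanol and no magnesium. Use 1 M NaCl for lysis and for Ni-NTA washing and elution. Cleave the tag during overnight dialysis against 800 mM NaCl, then remove the protease. Only then gel-filter into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂. Before titrating, confirm monomers by light scattering, and denature an aliquot to check for released GDP or GTP by HPLC at 254 nm.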